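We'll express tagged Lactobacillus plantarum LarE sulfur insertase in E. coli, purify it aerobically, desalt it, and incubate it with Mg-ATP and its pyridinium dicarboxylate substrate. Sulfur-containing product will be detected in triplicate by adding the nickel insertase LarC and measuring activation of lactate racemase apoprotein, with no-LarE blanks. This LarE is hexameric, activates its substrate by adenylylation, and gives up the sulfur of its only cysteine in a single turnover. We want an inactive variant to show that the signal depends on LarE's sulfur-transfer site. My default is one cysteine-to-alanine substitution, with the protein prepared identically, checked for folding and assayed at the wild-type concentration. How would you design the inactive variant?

The variant must lose sulfur donation while remaining otherwise comparable to wild type. Replacing cysteine with alanine achieves this when the thiol is essential, nothing can substitute for it, and the readout requires the step that has been removed.

Here the cysteine is itself the source of the transferred sulfur. Alanine has none to give, and there is no second cysteine to take over. Serine would offer no advantage and would place a potentially reactive hydroxyl beside the activated substrate.

An outside sulfur source is the next possibility. Some LarE homologues use an iron-sulfur cluster, but that requires several cysteine ligands, which this protein lacks. Desalting removes free sulfide and other small donors from the extract, and the stated LarE reaction supplies none. Any persulfide carried on the wild-type cysteine would have no attachment site in the variant.

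The hexamer would matter if mutant subunits could mix with active ones. However, the variant is expressed separately in a heterologous host, so there are no wild-type L. plantarum subunits for it to assemble with.

The variant may well still adenylylate its substrate, which would matter if the assay followed ATP consumption or AMP formation. This assay instead requires a sulfur-containing ligand that accepts nickel from LarC and activates the racemase. Neither the adenylate nor its hydrolysis product provides that ligand, so retained adenylylation should give no signal. Background from LarC, the substrate or the apoprotein is covered by the no-LarE blanks.

Finally, signal could be lost for a trivial reason. Because LarE turns over only once, yield depends strongly on the amount of intact protein. Identical preparation, matched concentration and the folding check already address this.

The single cysteine-to-alanine substitution is therefore the appropriate design, and its signal is expected to fall to the no-LarE blank. It should be made and assayed as planned.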